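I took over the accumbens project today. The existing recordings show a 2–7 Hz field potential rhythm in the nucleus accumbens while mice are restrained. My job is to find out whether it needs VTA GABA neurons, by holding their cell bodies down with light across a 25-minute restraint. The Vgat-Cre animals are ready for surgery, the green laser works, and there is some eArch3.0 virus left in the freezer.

What I need is inhibition that is still there at minute 25. The freezer stock is tempting, but Arch's large currents in other preparations don't promise that. In these neurons its effect can dwindle within a minute, and I might then misread a surviving rhythm as independent of them. I'll order Cre-dependent AAV5-eNpHR3.0, which can last half an hour at about 10 mW, and allow at least four weeks for expression.

The support for that choice is slim and other labs' findings vary, so I need an optrode pilot. Short pulses will only find my units. Then I'll illuminate for all 25 minutes and calculate 100 × light-on rate / light-off rate, binned in seconds through the first minute and minutes afterward. Both rates must come from restraint, since stress shifts firing. I want every bin below 100% after Bonferroni correction, with no upward drift.

Accumbens power can't validate the inhibition, because it is the outcome I'm testing. I'll rely on spikes, and give fluorophore-only mice identical light.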